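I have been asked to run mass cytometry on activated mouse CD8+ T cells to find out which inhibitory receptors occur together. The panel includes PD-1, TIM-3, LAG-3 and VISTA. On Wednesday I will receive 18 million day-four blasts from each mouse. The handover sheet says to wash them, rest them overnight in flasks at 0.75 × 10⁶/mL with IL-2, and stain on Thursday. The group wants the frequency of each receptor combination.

The overnight rest is what I need to change. Activated mouse CD8+ cells can carry surface VISTA, but they lose it within a day of being reseeded below about 3 × 10⁶/mL. Crowded cultures hold it for at least three days. If I follow the sheet, I could report VISTA-negative clusters as a feature of activation when my own dilution produced them.

I will count live cells after every wash and divide by 3 × 10⁶ to get the largest allowable volume in mL. My 18 million cells can have 6 mL, whereas the sheet would give them 24 mL.

That makes thirty 200 µL wells in a flat-bottom 96-well plate, each with 6 × 10⁵ cells. Nobody knows whether contact or something soluble is responsible, so any larger vessel should also match their roughly 2 × 10⁶ cells/cm². I get that figure by multiplying concentration by volume and dividing by growth area.

Blasts this crowded will use up their medium quickly. I will watch its color, check viability, and replace part of it without raising the volume. Every mouse gets the same density. On Thursday the cells stay in their wells until the antibody cocktail is ready, since even a few hours in dilute culture could cost me signal.

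The cutoff rests on one laboratory's work, and the volumes, scaling and feeding are extrapolated, so I should try it on spare blasts first. I will seed 0.5, 1, 2, 3 and 5 × 10⁶/mL in the same plates and check VISTA by ordinary flow against an isotype before seeding, at 24 hours and at my planned harvest time. I will adopt the lowest density that keeps both signal and viability. On the day itself, I will check an untreated spare well the same way before trusting an empty VISTA channel.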